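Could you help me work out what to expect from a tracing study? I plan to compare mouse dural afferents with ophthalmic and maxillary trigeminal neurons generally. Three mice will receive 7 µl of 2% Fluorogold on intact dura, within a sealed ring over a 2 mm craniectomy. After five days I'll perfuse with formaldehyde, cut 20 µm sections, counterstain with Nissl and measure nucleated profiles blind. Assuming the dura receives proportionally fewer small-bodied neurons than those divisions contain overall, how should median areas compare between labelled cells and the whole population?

Let's picture the two size distributions. If we take proportionally fewer cells from the small end, the median moves upward, so the question is whether labelling or measurement distorts that shift.

Could Fluorogold itself favour large neurons? It would have to miss a substantial share of small cells to create the difference. But it is readily taken up and transported by both unmyelinated and myelinated afferents, and five days is ample over this distance in a mouse. Strong size selection is unlikely.

Could tracer escape and label other tissues? That would tend to pull our sample toward the general population, but it would take a lot of outside labelling to erase the shift, and the sealed ring and intact dura limit it.

Finally, larger nuclei appear in more 20 µm sections, so nucleated profiles slightly overrepresent large cells. That bias, like fixation shrinkage, applies to both populations when we outline them using the same Nissl criteria.

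We should therefore expect a larger median area in the labelled dural neurons than in the overall ophthalmic and maxillary population. The distributions will overlap broadly, with small dural neurons still present, and the size of the gap will depend on how depleted they are.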